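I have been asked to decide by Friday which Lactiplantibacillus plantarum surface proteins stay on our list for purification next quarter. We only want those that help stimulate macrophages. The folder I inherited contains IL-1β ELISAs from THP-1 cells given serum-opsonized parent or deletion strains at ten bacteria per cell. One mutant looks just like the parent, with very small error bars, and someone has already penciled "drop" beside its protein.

Keep the protein on the list until we know how much of each strain gets inside the cells. That will be my advice. Ten bacteria per cell only describes what was pipetted. If serum favors ingestion of the mutant, extra bacteria could make up for weaker stimulation, and the error bars would look just as good.

Here is what I need to do.

1. I will run parent and mutant together, each opsonized and unopsonized, plating the inocula and checking growth in the assay medium.
2. After a brief spin and about 30 minutes of uptake, I will apply antibiotics for about an hour, having confirmed that they kill both strains outside cells.
3. I will wash, lyse gently, and count colony-forming units (CFU). Percent uptake is 100 × intracellular CFU / inoculum CFU.
4. Parallel wells will stay in antibiotics, each later supplying both an IL-1β sample and a count. Percent survival is 100 × later CFU / initial intracellular CFU.
5. Since plating misses rapidly killed bacteria, I will stain with one color before permeabilization and another afterward. Those bearing only the second are inside.
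6. I will measure release with and without cytochalasin D in all four groups, verifying by staining that entry is blocked.

Finding more mutant inside would not settle it. External bacteria can trigger IL-1β, and opsonization can itself dampen release. I will suspect a hidden contribution only if the block also lowers release, or if titrating the inocula to matched intracellular loads exposes a deficit. If a verified block changes nothing, uptake is not my explanation. Dividing IL-1β by CFU is no shortcut, since that assumes linearity.

If uptake, survival, and release all agree, I can lower the protein's priority, although redundant stimuli could still conceal its activity. Friday's entry will read, "Release was similar at equal opsonized input, and the contribution is unresolved."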